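A cell biologist would naturally assume that an extract which leaves pigmentation genes unchanged is inactive. But pigment cells cultured alone lack the hormone that neighbouring skin cells provide. Restore a trace of it, too little to act alone, and an extract that amplifies its signal can switch those genes on.

An electrophysiologist might similarly dismiss a mutant PIEZO1 channel as insensitive to the drug Yoda1 because resting cells admit no calcium. Stretch the membrane, however, and the drug can strongly prolong the current, possibly because force uncovers another binding site. In each case, the treatment needs a partner that the test never supplied.

**Exercise**

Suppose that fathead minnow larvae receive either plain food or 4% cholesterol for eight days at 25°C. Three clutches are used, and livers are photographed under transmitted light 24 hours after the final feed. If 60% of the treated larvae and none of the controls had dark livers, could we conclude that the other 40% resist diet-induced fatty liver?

**Solution**

The claim rests on negatives from a single mild condition, where any effect needing a second input would be underestimated. Cholesterol corresponds to the extract or drug, and a clear liver to the silent readout. The candidate partner is sustained fasting, which we know about from zebrafish larvae and could not deduce from the analogy. It may shift fat into the liver. If minnows behave similarly, some of the 40% are responders scored too soon, so resistance has not been shown.

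In zebrafish, it takes about 48 hours without food to reveal nearly all responders, and 24 hours is scarcely better than none. Test this in minnows by holding individuals from both diets in food-free wells and photographing them at 0, 24 and 48 hours with unchanged settings. Like the trace of hormone, the fast must do nothing visible alone. If more treated livers darken while controls remain clear, use the 48-hour count.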